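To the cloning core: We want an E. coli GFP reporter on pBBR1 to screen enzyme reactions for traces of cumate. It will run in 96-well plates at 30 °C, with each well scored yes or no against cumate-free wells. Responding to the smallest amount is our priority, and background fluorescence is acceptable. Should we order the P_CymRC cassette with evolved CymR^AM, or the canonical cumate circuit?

Reply: Whenever a switch has been tuned to trip more easily, we ask what that has cost its resting state, because the two properties can change together. In CymR^AM, S110G and A171V increase basal expression and narrow the titration range. For customers who need silence or fine dosing, we therefore keep the cassette and restore Ser110 and Ala171.

Those costs matter only if a job depends on low background or a broad graded response. Yours tolerates background and asks for a yes or no at low doses, which is where the evolved repressor's sensitivity is useful. Order the CymR^AM cassette with both substitutions in place, run your usual cumate standards, and score against the cumate-free wells as planned.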